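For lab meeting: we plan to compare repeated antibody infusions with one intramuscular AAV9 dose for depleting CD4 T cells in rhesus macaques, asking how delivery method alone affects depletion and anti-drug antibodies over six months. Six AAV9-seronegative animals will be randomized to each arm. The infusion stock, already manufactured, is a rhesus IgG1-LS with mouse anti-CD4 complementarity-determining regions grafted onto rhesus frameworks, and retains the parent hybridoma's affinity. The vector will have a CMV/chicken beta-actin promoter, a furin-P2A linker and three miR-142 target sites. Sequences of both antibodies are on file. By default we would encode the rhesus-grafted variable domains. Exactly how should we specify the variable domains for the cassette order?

Since you want delivery to be the only difference, the reference for your order is the antibody already in the infusion vials. Encoding the parent mouse variable domains would give only the AAV arm foreign frameworks, so any extra anti-drug antibodies, and the resulting loss of depletion, could reflect sequence as much as delivery. Further rhesusizing the vector version would create the opposite mismatch. Your default avoids both, and because the graft retains the parent's affinity, there is no binding advantage to recover by returning to the mouse sequence.

The mouse complementarity-determining regions can still provoke anti-idiotype responses, but both arms will carry them. CD4 depletion may itself blunt those responses by removing T-cell help, and could do so earlier after an infusion than during the gradual rise of vector expression. That timing is a consequence of delivery, so it belongs in your result. The same goes for muscle glycosylation and the immune stimulus of the capsid.

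The furin-P2A linker can leave a few extra residues at the chain junction, but furin cleavage removes most of the 2A peptide, and cleavage of the downstream signal peptide removes the leftover proline. The mature variable domains are therefore unaffected. The miR-142 sites are untranslated and reduce expression in antigen-presenting cells, so your conclusion will apply to this detargeted vector, but they give no reason to alter the protein.

I see no appreciable risk in your default, so go ahead with it. Specify VH and VL as amino-acid-identical to the rhesus-grafted infusion stock, copied from its sequence on file, including any framework back-mutations it contains. Place each directly after its signal peptide and join it to the stock's own constant region, rhesus IgG1-LS for the heavy chain and the matching light-chain constant domain. Synonymous codon changes are fine.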